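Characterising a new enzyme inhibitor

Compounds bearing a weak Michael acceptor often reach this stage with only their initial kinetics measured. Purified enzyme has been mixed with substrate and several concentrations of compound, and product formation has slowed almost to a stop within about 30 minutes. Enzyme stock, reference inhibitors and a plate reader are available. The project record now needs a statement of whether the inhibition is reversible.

Such curves arise as enzyme collects in inhibited forms, whether tightly bound or permanently modified. Permanent bonding may lag by hours, so diluting once the curves flatten can make an inactivator look reversible.

1. Preincubate enzyme with excess compound for both 1 and 12 hours. This matters most, because the comparison exposes slow bonding.
2. Age vehicle, reversible and irreversible controls alongside, so that ordinary decay is not counted as inactivation.
3. Dilute 100-fold into substrate at about five times Km to discourage rebinding.
4. Calculate recovery as the final rate divided by the matching vehicle rate, since early rates precede dissociation.
5. Compare the two recoveries. Substantial, steady values support reversibility over that period, two negligible values indicate irreversibility on that timescale, and a decline towards zero suggests slow inactivation.
6. Check low recoveries for upward curvature, and run native mass spectrometry after removing free compound, because reversible inhibitors can also recover poorly.
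7. Report both durations, and add more if recovery is still declining. Twelve hours is only a starting point, and both reagents must survive it.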